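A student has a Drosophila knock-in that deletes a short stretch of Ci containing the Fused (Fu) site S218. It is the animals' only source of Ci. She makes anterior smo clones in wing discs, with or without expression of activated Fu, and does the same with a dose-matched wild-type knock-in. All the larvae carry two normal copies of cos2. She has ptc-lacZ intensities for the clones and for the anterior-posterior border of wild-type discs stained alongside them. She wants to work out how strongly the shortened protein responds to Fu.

A hasty answer would wrongly predict inhibition from the missing site alone. Fu fails to stimulate, and often inhibits, when Ci lacks a site cluster and the cells also lack Cos2. These clones keep Cos2, which probably helps Fu work through an incomplete set of sites, so the usual calculation and reading apply.

It follows from how the signal arises. Losing smo cuts off Hedgehog input, leaving a baseline activity B. Activated Fu adds an effect E. Staining and imaging multiply everything by an experiment-specific factor k. Background-corrected clone intensity is therefore kB without added Fu and k(B + E) with it. Defining normal border activity as 1 makes the wild-type border intensity equal to k. Dividing and subtracting gives:

E = (clone intensity with Fu − clone intensity without Fu) / wild-type border intensity.

Calculate E for both alleles and compare them two-sided. A larger E means a stronger response in cells with Cos2, which is plausible if the deletion also relieves inhibition. Score anterior Engrailed as usual in case ptc-lacZ saturates.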